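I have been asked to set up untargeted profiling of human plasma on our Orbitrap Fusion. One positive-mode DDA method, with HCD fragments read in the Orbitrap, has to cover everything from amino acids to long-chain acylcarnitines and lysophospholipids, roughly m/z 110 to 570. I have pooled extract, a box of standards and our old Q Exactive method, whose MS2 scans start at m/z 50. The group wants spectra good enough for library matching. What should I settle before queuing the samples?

On a Fusion, HCD fragments above roughly five times the first mass are poorly detected. Copying the start of 50 would therefore weaken ions beyond about 250, and my lipids would lose the heavy fragments that reveal neutral losses. The familiar fifteenfold rule is too generous here.

I will begin with a fixed first mass of 85, which is useful to around 425. That sacrifices the amino acid fragments at 70, 72 and 84, so precursors below 250 get an extra injection starting at 50. If I need lipid fragments near 500, I will try 100 for those.

The ratio rests on thin evidence, and other labs' results are mixed, so I must check it here. I will run light, middle and heavy standards at 50, 70, 85 and 100, with collision energy and ion filling unchanged, and compare absolute intensities of heavy fragments and surviving precursor. I will keep the lowest start that preserves what I need. Energy tuning comes afterward, because ions lost to the scan range can look like overfragmentation.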